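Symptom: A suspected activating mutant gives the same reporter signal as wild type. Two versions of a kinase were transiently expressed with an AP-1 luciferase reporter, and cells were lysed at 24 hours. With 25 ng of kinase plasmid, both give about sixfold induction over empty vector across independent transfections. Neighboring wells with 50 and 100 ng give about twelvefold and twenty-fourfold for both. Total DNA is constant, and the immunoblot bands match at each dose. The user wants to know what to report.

Report that the mutant shows no detectable increase in activity in this assay.

A tie at 24 hours can mislead when overexpression has driven the response to its maximum, allowing a weaker protein to draw level with a stronger one. In that case, adding plasmid produces little further signal, and the comparison needs an earlier harvest or a lower dose.

Here, each doubling of plasmid roughly doubles induction for both kinases. The assay therefore has plenty of room above the 25 ng reading, and a substantially more potent kinase would have produced more light. The matching bands also argue against a stronger mutant being masked by poorer expression.

Keep the 24-hour data and analyze them normally. Divide each signal by the empty vector signal from the same experiment, then divide mutant induction by wild-type induction at each dose. Give each ratio with its time, dose and a confidence interval based on independent transfections. An earlier harvest is unnecessary. Limit the conclusion to this cell line and reporter, since the substitution could matter elsewhere.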